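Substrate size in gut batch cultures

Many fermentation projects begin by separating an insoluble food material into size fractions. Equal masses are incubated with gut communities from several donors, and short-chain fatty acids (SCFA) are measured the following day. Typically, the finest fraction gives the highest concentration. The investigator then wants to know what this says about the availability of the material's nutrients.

The size comparison alone cannot answer this, because particles can stimulate fermentation without being consumed. Inert beads can raise SCFA modestly, fine ones more than coarse, even after 24 hours in 5% glucose. The essential control is therefore a series of inert particles in medium containing fermentable carbon.

1. Place 20 mg of each substrate fraction in 2 mL of minimal medium with 0.05% glucose. Include a substrate-free control.
2. Prepare washed beads of corresponding sizes at several masses between 0 and 500 mg per tube.
3. Supply identical soluble carbon to bead tubes and their particle-free controls. This is critical, since starved communities make too little SCFA to reveal a physical effect. Use 5% glucose, and also try a concentration that approximates the substrate's SCFA yield.
4. Inoculate all conditions at 1% from overnight cultures of the same five or more donors. Incubate anaerobically at 37°C for 24 hours.
5. Fit SCFA ~ bead size + bead mass + (1 | donor), which helps separate a small effect from donor variation. Check that production increases with mass and decreases with diameter.
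6. Measure pH in inoculated and sterile tubes, and try a second bead material. Alkali leaching from glass could create the same pattern.
7. Compare the fine-minus-coarse differences for beads and substrate at similar surface area. For spheres, area = 6 × mass / (density × diameter). Never subtract a 500 mg bead effect directly from a 20 mg substrate effect. Even a matched subtraction is rough, because shape, surface chemistry and carbon supply differ.

The evidence is limited and varies between laboratories, so measure the effect locally. Its mechanism is unproven, and yield matching, area matching and the leaching checks remain untested precautions.

The ordering should not be extended to stool samples. There, smaller particles accompany lower SCFA, probably because slow transit permits both more breakdown and more absorption.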